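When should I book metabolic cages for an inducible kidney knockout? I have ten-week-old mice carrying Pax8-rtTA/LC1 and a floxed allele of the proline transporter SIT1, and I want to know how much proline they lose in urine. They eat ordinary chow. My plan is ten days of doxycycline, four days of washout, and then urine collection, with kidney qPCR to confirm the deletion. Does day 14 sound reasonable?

Book days 35–36 instead, and repeat doxycycline on days 28–30. Tubular protein can survive its message by weeks, so at day 14 your qPCR could look excellent while cortex has lost only about a third of the transporter. Blot cortical membranes apart from medulla and look for roughly 90% loss against induced control littermates. Also start isocaloric 18% and 40% casein groups by day 28, since ordinary chow may barely expose a leak. This schedule is borrowed from LAT4, so check SIT1 protein in spare mice at weeks two, four and five.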